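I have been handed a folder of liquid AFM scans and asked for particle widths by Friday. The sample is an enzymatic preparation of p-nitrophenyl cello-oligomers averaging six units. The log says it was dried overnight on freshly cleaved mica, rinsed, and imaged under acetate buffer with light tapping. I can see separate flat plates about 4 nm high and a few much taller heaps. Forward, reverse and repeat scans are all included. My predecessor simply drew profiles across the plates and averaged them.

A quick average of everything in view would count heaps as single particles and inflate the width. My predecessor's habit of profiling separate plates avoids that, so I only need to decide whether their outlines are usable.

I would doubt them if this material had been deposited on graphite. There it appears as soft, rounded features that the tip follows badly, at a height close enough to the expected one to fool me. But the log says mica, so that cause is absent, and I have no reason to prepare the sample again.

I will go ahead in the usual way. I will level the images, leave out overlapping plates, and check that each edge stays put across the forward, reverse and repeat scans. Then I will take several profiles per plate and report the mean width and its spread. The height fits six upright units at about 0.5 nm each, plus the label. My caption will say that the particles were mica-bound, dried and rehydrated, since these scans cannot tell me their size in suspension.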